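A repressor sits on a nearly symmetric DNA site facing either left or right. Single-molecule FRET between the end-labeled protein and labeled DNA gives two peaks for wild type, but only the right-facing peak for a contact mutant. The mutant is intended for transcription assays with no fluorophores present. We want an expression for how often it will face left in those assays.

Peak areas arise from Boltzmann weights, so the left-facing fraction f has odds

f/(1−f) = K exp[−(m+d+c)/RT].

Here K is the unlabeled wild-type odds, and m, d and c are left-facing free-energy penalties from mutation, dye and their coupling. Labeled wild type pays only d and can keep both peaks. The missing peak reflects the sum, so m may be small and left may dominate without dye.

Therefore measure labeled and unlabeled mutant with one independent readout, such as validated pulling. Their odds ratio, exp[−(d+c)/RT], is the dye bias. Report the unlabeled f.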